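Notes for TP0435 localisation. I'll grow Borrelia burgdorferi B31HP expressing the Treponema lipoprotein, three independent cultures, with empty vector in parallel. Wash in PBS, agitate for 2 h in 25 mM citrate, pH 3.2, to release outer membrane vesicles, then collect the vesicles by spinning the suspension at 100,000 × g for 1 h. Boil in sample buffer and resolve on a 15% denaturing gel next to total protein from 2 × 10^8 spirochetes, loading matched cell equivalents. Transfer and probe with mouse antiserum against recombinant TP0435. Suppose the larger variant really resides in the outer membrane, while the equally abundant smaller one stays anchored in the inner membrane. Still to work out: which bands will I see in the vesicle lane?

The answer depends on what ends up in your pellet. Acid citrate releases outer membrane vesicles, but it leaves the protoplasmic cylinders, with their inner membranes, in the same suspension, along with any unstripped cells. As written, you spin that whole suspension at 100,000 × g. Cylinders and cells sediment at a small fraction of that force, so they will all come down with the vesicles.

A few percent of carryover would give only a faint smaller band and leave the result interpretable. Here, though, nothing removes the cylinders, so you will recover essentially all of the inner membrane. Your antiserum should recognise both variants, and loading matched cell equivalents will reproduce their original proportions. The empty-vector lane will confirm antibody specificity, but it cannot reveal this contamination.

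You will therefore see both bands in the vesicle lane at about equal intensity, looking much like the total protein lane, with neither in the empty-vector samples. That could wrongly suggest that both variants reside in the outer membrane.

To fix it, separate the vesicles from the cylinders after citrate treatment on a discontinuous sucrose gradient, collect the light vesicle band, and ideally purify it on a second gradient before pelleting. Run the cylinder fraction alongside, and probe for OspA as an outer membrane marker, plus FlaB and an inner membrane marker such as OppAIV for contamination. Clean vesicles should show the larger variant with little or none of the smaller. The cylinders should show the smaller one, along with some of the larger because outer membrane release is incomplete.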